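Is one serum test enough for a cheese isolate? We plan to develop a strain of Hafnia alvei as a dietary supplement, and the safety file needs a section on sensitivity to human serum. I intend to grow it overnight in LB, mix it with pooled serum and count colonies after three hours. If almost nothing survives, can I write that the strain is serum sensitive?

A serum survival count reflects how the cells were grown as well as which strain they are. E. coli Nissle 1917 is killed by human serum after LB, yet multiplies in it after M9 glucose. Nissle taken straight from the feces of mono-colonized mice also resists. Whether Hafnia shifts like this is unproven, but it is a related bacterium, so start with the same pair of media.

Grow your isolate and Nissle for 24 hours, shaking at 37 °C, in LB and in M9 with 0.5% glucose and 1 mM thiamine. Check that your isolate actually grows in both. Wash in PBS, adjust to 2 × 10⁷ cells/mL and add 25 µL to 75 µL of pooled serum. Plate at zero and after three static hours at 37 °C.

Nissle should die after LB and multiply after M9. If it doesn't, check the serum, inoculum and medium before believing any killing. Write "sensitive in both tested media" only if both Hafnia cultures are killed. If either survives, report potential serum resistance.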